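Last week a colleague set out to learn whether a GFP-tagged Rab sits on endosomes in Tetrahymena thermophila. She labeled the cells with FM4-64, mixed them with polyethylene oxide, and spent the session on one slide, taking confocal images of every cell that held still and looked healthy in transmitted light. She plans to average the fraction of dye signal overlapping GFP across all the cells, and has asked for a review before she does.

The cells need screening before anything is averaged. Immobilized Tetrahymena can develop apparent multivesicular phagosomes that accumulate FM4-64. They become more common with time under the coverslip, especially in polyethylene oxide, and a healthy outline does not rule them out.

Her analysis would count these bodies as endosomes. If they lack the Rab and hold half the measured dye, the score halves. If they carry it or autofluoresce, the score could rise. These biases are predicted, as the structures have only been described qualitatively.

I recommend repeating the session. She should follow a pilot slide for phagosome-sized, dye-positive bodies containing smaller vesicles, distinguishing them from ordinary food vacuoles and posterior endosome clumps. She should then fix an exclusion rule and replace slides before affected cells become common.

Most importantly, she should focus through each cell in the dye channel with GFP hidden, and capture and quantify only those with few or none of the bodies. Plotting overlap and rejection rate against time since mounting will help show whether her slides are fresh enough.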